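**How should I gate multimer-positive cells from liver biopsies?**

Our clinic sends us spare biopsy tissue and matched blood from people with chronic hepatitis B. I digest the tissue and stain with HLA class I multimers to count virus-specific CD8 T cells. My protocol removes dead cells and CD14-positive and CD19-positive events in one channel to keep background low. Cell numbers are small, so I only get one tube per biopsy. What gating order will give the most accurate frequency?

**Accepted answer**

Take CD14 out of that channel and give it its own colour. Liver CD8 T cells can acquire it, seemingly from myeloid cells. Roughly one in twelve may carry it, far more in some donors, and the share can be double or more among hepatitis B-specific cells. Your dump therefore risks preferentially deleting your targets, including strong cytokine producers, while barely affecting blood.

Use Fc block. Gate lymphocyte scatter, strict singlets, live cells, CD45-positive, CD19-negative, CD3-positive and CD8-positive events, then multimer. Scatter and CD3 will exclude monocytes. Divide multimer-positive cells by all CD8 T cells to get your frequency.

Afterwards, inspect CD14 in both populations, setting the boundary with a fluorescence-minus-one control on spare liver cells. The positive fractions tell you how much of your numerator and denominator the dump would have removed. Report both subsets, and compare their size, CD45 and T-cell receptor staining to check for doublets.

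Some labs see far fewer of these cells, for unknown reasons, so check each biopsy and record age, digestion and freezing.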